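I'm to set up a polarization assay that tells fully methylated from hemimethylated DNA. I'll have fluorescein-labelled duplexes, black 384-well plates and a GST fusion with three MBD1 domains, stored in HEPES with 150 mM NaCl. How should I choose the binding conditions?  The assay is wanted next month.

My reader repeats its binding unit, and my targets are almost identical. Repeating a unit can strengthen its hold on what both targets share, probably their charge, until the distinguishing mark hardly matters. Here the shared part is the phosphate backbone. If I simply borrow the storage buffer, both duplexes may read as bound, and I could discard good protein as useless.

Tandem MBD1 can show essentially no methylation preference at 150 mM NaCl, at least without competitor DNA, which is untested. I'll start at 400 mM NaCl with 1.5 µM reader and 10 nM probe, in 20 mM HEPES, pH 7.4, with 0.5 mM each of EDTA and DTT. Labs' results are mixed, so I'll titrate to several micromolar against both duplexes at 150, 300 and 400 mM. I'll keep a salt level that separates the dissociation constants widely while the fully methylated probe still nears saturation.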